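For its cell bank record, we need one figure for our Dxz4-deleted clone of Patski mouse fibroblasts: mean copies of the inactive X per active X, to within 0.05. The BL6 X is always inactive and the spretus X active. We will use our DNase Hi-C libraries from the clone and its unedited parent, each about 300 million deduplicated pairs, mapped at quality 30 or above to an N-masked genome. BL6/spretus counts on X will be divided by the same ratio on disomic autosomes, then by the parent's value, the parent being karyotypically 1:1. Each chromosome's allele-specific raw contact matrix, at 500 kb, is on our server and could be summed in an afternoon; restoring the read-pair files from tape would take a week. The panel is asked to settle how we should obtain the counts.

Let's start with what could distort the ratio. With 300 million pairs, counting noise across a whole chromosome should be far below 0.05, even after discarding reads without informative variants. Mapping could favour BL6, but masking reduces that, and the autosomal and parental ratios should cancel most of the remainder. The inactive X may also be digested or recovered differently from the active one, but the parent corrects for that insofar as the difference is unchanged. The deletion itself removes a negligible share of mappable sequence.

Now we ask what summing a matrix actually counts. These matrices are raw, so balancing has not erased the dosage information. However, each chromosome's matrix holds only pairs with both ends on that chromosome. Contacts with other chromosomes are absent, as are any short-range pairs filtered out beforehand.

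We would thus be counting the chromosome's contacts with itself, in a clone that lacks the very element organising the inactive X into two superdomains. Could our estimate move while the number of chromosomes stayed fixed? It could if refolding changed how many contacts are recovered, and neither the autosomes nor the unedited parent would share that change. True copy number should scale every class of contact alike, so disagreement between classes would expose the problem, but our matrices hold only one class.

That argument justifies retrieving the pairs. It cannot tell us which class to believe, and for that we depend on what has been found experimentally. Contacts within the chromosome inflate the inactive X, and the inflation grows after this deletion. Pooling everything can make a true 1.0 read about 1.1 even against the parent, twice our tolerance. Interchromosomal contacts largely escape the bias, whose mechanism remains uncertain.

We should spend the week, retain only pairs linking different chromosomes, drop those linking the two Xs, and count each end on its own genotype before normalising as planned. Since this behaviour is established in few lines and the record is permanent, we should confirm the figure with an allelic ratio from the clone's genomic DNA.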